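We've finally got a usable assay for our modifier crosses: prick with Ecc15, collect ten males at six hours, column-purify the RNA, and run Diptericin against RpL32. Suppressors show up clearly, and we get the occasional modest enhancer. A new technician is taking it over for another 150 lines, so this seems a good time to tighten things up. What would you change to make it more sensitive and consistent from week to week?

I'd standardize the dose, lower it and try a second transcript, because a strong Ecc15 challenge can push Diptericin near its ceiling and hide enhancers.

1. Have the technician titrate once, trying OD600 values of about 1, 10, 50 and 200 with a known suppressor and enhancer. Choose a dose giving roughly half the maximal response. If pricking is too variable there, inject a fixed volume of a much more dilute suspension.
2. Run Attacin D on the same cDNA. Six hours into a strong infection, Diptericin can miss the loss of an Imd inhibitor that Attacin D reveals. This varies between labs and may not hold for Ecc15, so include a pirk mutant in the titration and score enhancers with whichever transcript separates it best from controls.
3. Grow bacteria from frozen stock for a fixed time at 29 °C, and plate a few freshly pricked flies each session to track delivery.
4. Use uncrowded males aged three to seven days, and fix the needle size, incubation temperature and time of day. Stagger pricking so that every group gets six hours.
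5. Run the control cross and both known modifiers in every batch, scoring lines as delta delta Ct against that day's challenged control. Unchallenged Diptericin is too noisy a denominator.
6. Collect two independent pools per line, ideally on different days. Keep the columns, include DNase since Diptericin lacks introns, and put one aliquoted calibrator cDNA on every plate.
7. Retest hits from fresh crosses, adding unchallenged and 24 hour samples to reveal basal activation or failed shutoff.

Before handing over, both run the same ten lines blind. That checks agreement, and the scatter among control replicates sets your hit threshold.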